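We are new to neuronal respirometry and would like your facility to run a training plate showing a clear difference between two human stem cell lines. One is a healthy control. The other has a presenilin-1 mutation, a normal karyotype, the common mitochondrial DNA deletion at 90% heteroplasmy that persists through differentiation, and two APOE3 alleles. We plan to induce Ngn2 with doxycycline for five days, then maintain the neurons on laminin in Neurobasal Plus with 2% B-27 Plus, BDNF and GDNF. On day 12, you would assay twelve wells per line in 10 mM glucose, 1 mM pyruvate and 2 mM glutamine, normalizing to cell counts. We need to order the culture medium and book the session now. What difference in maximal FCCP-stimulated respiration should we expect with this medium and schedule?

A presenilin-1 mutation alone would be an unreliable source of contrast in day-12 neurons, because its respiratory effects may be small, depend on maturity, or be softened by an antioxidant-rich medium, though results on this differ between labs. The mitochondrial deletion matters much more. It removes genes for subunits of complexes I, IV and V, along with five transfer RNAs needed for mitochondrial translation.

The main comparison is between the remaining intact DNA and the amount needed. Deletions typically impair respiration above roughly 60% heteroplasmy, or below 40% intact genomes. This line retains 100 − 90 = 10%, so it would need about 40/10 = 4 times the normal copy number to compensate. Even assuming a generous threshold of 80%, it would need 20/10 = 2 times. Partial compensation is possible and makes the size of the deficit uncertain, but full rescue is unlikely when FCCP drives the chain to capacity.

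Loss of the deletion during differentiation is excluded by its stated persistence. Neurobasal Plus and B-27 Plus can support survival and limit oxidative damage, but cannot replace missing genes. The early assay date should not hide the defect either, since it is present from the stem cell stage and there is no pool of healthy respiratory complexes waiting to decay.

Glucose at 10 mM lets the mutant cells sustain ATP through glycolysis, but does not restore their oxygen consumption, while pyruvate and glutamine give the control ample fuel. Poorer mutant survival could exaggerate a difference per well, which the planned cell counts address. Twelve wells per line should readily resolve a large effect.

The medium can be ordered and the day-12 session booked as planned. Maximal respiration per cell should be clearly lower in the mutant line, plausibly half the control value or less. Confidence is high in the direction and only moderate in the magnitude, which is a judgment. The difference would chiefly reflect the deletion and could not be attributed to presenilin-1.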